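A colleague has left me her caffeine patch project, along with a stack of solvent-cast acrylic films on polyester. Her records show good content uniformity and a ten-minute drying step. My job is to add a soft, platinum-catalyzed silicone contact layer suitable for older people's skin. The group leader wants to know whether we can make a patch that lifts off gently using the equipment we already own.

A rushed prototype could give a pleasingly low peel force for the wrong reason. If I laminate ready-cured silicone, I might be measuring the acrylic coming away while the gel stays on the test plate. To get the layers to hold together, I should cast the silicone wet onto the drug film and set it in place.

Her short drying step worries me most, since retained solvent can leave the gel undercured. I will extend it, initially to an hour at 80 °C, until less than 1% remains. Thickness comes next. With 10 mg/cm² sitting on the edge of failure, I will use about 18.

The silicone gets mixed 1:1, degassed and spread over the cooled, flat film inside its half-hour pot life. After 20 minutes at 80 °C, I can line it and cut it.

I cannot assume that settings for another drug suit caffeine, so I will measure content and release after heating. Above all, I will inspect the plate for residue before believing any peel value.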